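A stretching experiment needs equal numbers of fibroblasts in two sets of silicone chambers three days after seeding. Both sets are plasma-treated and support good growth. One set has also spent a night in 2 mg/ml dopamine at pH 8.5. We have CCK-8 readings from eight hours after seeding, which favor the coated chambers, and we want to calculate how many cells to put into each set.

Set the seeding numbers from a three-day pilot with DNA-based counts, because the eight-hour advantage may reverse.

To see why, let N be the number seeded, f the fraction attaching, T the doubling time and a the activity per cell. During exponential growth, blank-corrected signal is

S(t) = a × N × f × 2^(t/T).

Contact with polydopamine can raise f and lengthen T while leaving a unchanged, even though free polydopamine does nothing. With equal seeding, the ratio of coated (c) to uncoated (u) signal is therefore

R(t) = (fc/fu) × 2^[−t(1/Tu − 1/Tc)].

Attachment contributes a fixed gain, whereas slower division compounds. Expect R above one for roughly 12 hours and below one over 24–72 hours. Seeding fewer cells on the coating would thus widen the eventual shortfall.

Other laboratories do not always find this pattern, so measure signal and counts at 8, 24, 48 and 72 hours, and verify that signal per cell matches. Then seed Nc = Nu / R(72), keep both sets subconfluent, and confirm the final counts.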